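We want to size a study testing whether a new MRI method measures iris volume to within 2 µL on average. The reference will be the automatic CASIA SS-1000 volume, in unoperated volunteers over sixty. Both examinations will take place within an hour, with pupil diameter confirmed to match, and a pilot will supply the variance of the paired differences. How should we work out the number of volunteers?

People usually fear that the iris will change between examinations, but your matched pupils largely answer that.

The weak point is that your yardstick is itself an algorithm's guess at some poorly defined borders. If such a guess regularly excludes part of the object, the method under test gets blamed for the discrepancy. A larger sample only makes that verdict more confident.

The OCT software tends to miss the iris root and pupil margin, probably because pigment hides one and the lens masks the other. A perfectly accurate MRI would appear to overestimate and would fail your test, while one that read 3 µL low could pass.

Automatic iris volumes are about 3-3.5 µL too small, even from good scans, which exceeds your entire tolerance. Fix the reference before calculating numbers. In the pilot, have every slice extended to the ciliary body junction, pupil margin and outer border of the posterior pigment epithelium, by a reader who hasn't seen the MRI. Have a second reader check, and recompute. A flat offset won't do here, because the omission varies between eyes. Base your equivalence sample size on the spread of MRI minus corrected OCT volumes, and correct the outlines in the full study too.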